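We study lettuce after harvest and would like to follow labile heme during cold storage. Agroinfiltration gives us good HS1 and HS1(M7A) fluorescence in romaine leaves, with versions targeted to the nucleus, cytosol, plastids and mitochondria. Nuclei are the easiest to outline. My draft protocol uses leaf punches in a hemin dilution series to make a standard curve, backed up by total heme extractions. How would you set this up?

I would replace the standard curve with treatments that push the lettuce's own heme production up and down. In Nicotiana benthamiana discs, surfactant-free hemin can fail to move even a cytosolic sensor, most likely because it enters poorly. You cannot assume that the bath concentration says anything about the inside of a cell.

1. Take punches from leaves of the same age. Younger leaves tend to hold more labile heme, so do not mix inner and outer leaves.
2. Increase heme with the precursor 5-aminolevulinic acid (ALA). Use 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, and keep the dishes dark for roughly 24 hours.
3. Decrease heme in separate punches with the inhibitor gabaculine at 0, 125, 250 and 500 µM for 24 hours. Extend the range if little happens.
4. Image the cytosol, plastids and mitochondria. Nuclei are convenient, but expect them to respond very little to either compound.
5. Calculate summed EGFP divided by summed mKATE2 per region, and express it relative to the mock for that construct. Because heme quenches EGFP, ALA should bring this value below 1 and gabaculine should lift it above 1.
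6. Select the variant that moves most clearly both ways, and confirm that dim and bright cells share a baseline ratio. Lower affinity is not automatically better.

Do not make agreement with extracts a requirement. Total heme can stay steady while the labile pool shifts, and both Agrobacterium and surface-bound hemin add to it. Report your storage results as relative changes, since these ratios do not give concentrations.

This advice rests on limited work in tobacco and Arabidopsis leaves, and experience elsewhere is mixed. Check it in romaine with a pilot that includes hemin and its vehicle beside ALA. If only ALA lowers the ratio, suspect hemin delivery.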